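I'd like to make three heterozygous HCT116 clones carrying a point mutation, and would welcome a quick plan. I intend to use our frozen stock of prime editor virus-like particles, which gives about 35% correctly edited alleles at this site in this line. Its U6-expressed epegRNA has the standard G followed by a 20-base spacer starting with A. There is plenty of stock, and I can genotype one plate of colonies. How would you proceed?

Use the particles in your freezer. Your guide has the design that can matter when editing is scarce: a mismatched G ahead of the spacer reduces particle-delivered prime editing about three- to fivefold at some targets in cultured cells. For a new guide, or a bulk experiment needing as much editing as possible, I would start from the native 20-base spacer.

You need only three clones, however, and your stock already edits about a third of alleles. Any penalty is included in that figure. A plate of colonies should contain more heterozygotes than you need, so recloning the guide and making new particles would delay you without changing what you end up with.

Treat the cells at the dose that gives your stated efficiency, isolate single cells, and expand them as usual. Sequence the target in each colony, looking for one correctly edited allele and one intact wild-type allele, with no indels. Keep the current guide and bank three confirmed clones.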